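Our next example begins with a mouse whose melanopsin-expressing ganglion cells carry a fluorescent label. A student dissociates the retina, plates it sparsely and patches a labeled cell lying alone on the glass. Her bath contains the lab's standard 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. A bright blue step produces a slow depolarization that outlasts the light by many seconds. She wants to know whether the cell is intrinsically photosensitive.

Start by asking whether any circuit connects photoreceptors to the recorded cell. In a flat mount, one does, and these three drugs may leave its OFF branch partly open, probably at GluK1 kainate receptors. The signs are a hyperpolarization lasting through the step and sometimes a burst afterward, which population spike counts may miss. Not every lab finds evidence of this, so in intact tissue you would check by recording voltage before and after adding 1 μM ACET.

Her cell, however, is dissociated and touches nothing. No bipolar cell feeds it, and no neighbor is coupled to it. ACET would have no pathway to silence, so she can proceed with the ordinary measurement.

She should give long steps of increasing intensity, allow recovery in darkness between them, and measure each depolarization from its own baseline. She should expect brighter light to give larger responses until they saturate. A repeatable, slow, lingering depolarization in this isolated cell means just what she thought it did: the cell senses light itself.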